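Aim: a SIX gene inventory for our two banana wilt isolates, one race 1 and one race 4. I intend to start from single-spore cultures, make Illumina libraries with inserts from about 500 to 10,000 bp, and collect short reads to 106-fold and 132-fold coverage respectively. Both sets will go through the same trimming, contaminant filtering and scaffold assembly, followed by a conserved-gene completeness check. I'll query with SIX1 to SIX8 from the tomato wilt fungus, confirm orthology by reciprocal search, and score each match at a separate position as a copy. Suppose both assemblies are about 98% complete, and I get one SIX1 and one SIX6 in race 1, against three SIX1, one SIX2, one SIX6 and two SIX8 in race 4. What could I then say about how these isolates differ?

The step most able to change your counts is assembly, since SIX genes tend to lie in repeat-rich accessory regions. One locus could appear several times, but Fusarium oxysporum is haploid and your single-spore cultures remove the usual source of duplicate contigs, namely alternative alleles. To erase the SIX1 difference, the assembler would have to invent two copies in race 4 or merge three in race 1. With over 100-fold coverage and inserts up to 10 kb, that is unlikely for copies with distinct sequences or flanks. Nearly identical copies can still collapse, so compare read depth at each locus with that of single-copy genes.

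I also considered whether preparation could lose a gene. Library amplification underrepresents very AT-rich DNA, and contaminant filtering can discard accessory contigs with unusual composition. Your 98% completeness mostly describes the core genome, so it doesn't exclude this. However, race 1 would have to lose both SIX2 and every SIX8 copy despite deep coverage, while the same procedure recovered them in race 4. That is unlikely, and searching the unfiltered race 1 reads with your race 4 sequences would check it cheaply. The modest difference between 106-fold and 132-fold coverage won't explain it.

You could reasonably say that the race 4 isolate has the larger repertoire of the SIX genes surveyed, with seven copies of four genes against two copies of two. Both carry SIX1 and a single SIX6, while race 4 has three SIX1 copies against one, plus SIX2 and two SIX8 copies that were not detected in race 1. SIX3, SIX4, SIX5 and SIX7 were detected in neither. These differences are candidates for explaining host range, but the inventory doesn't establish expression or function, and one isolate of each cannot define the races as a whole.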